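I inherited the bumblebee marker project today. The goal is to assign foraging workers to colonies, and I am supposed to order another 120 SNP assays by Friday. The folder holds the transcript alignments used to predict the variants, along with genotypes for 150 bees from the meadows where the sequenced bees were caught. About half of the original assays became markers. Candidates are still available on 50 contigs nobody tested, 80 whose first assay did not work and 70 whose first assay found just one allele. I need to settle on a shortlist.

Candidates on one contig often owe their minor alleles to the same few reads. If those reads contained errors or represented a rare haplotype, several sites will disappoint together. That makes me wary of the 70 single-allele contigs, especially as 150 local bees should have revealed any common variant.

I have much less against the 80 that did not work. An oligo probably crossed a splice junction or sat on a mismatch, which says little about a site further along. Lumping both sets together as rejects would hide that difference.

I will therefore pick my 120 from the 130 untested and nonworking contigs, treating them alike and avoiding the previous oligo positions. I can hope for about 60 markers. Single-allele contigs go on the reserve list regardless of design score, since I would expect only around a third of those assays to pay off.

I have little evidence that these proportions hold in bees. When the plates return, I will work out success and polymorphism rates by contig history, with binomial intervals, before ordering more.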